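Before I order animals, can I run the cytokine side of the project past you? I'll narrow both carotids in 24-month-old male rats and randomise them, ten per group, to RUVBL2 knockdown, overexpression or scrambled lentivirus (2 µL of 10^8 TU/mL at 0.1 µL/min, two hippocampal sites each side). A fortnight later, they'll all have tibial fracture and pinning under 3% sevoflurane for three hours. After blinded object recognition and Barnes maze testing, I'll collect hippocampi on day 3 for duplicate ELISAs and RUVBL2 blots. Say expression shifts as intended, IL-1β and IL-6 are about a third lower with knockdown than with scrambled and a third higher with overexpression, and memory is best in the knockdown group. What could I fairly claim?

Your groups share the same age, carotid narrowing, injections, anaesthetic and fracture, so randomisation lets you attribute differences between them to the vector received. Opposite cytokine shifts with knockdown and overexpression, backed by the blots, make RUVBL2 the natural explanation.

I did consider whether the vectors themselves could produce this pattern. Lentivirus and needle tracks can inflame the hippocampus, and a scrambled hairpin is not a perfect control for an overexpression construct. However, all groups receive the same modest dose and have a fortnight to recover. An artefact would need to lower cytokines with one construct and raise them with the other, in step with RUVBL2, which is considerably less likely than an on-target effect.

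A fractured leg could also affect the memory tests, particularly Barnes maze latency. Every group has the same injury, though, so this matters only if hippocampal RUVBL2 appreciably changes mobility or motivation. Maze errors and the object discrimination index are much less sensitive to that, and recording speed and total exploration will let you check.

The remaining issue is scope. Because every rat has surgery, you cannot tell whether RUVBL2 changes the response to the operation specifically or the inflammation already present from age and hypoperfusion. That doesn't weaken the comparison within your model, and you need unoperated groups only if you want to make that narrower claim.

With those results, you could fairly say that RUVBL2 promotes hippocampal IL-1β and IL-6 levels on day 3 after surgery under sevoflurane in aged male rats with carotid stenosis, and that knocking it down lowers both by about a third and improves early postoperative memory performance relative to scrambled controls. I would stop short of saying that the cytokines mediate the memory benefit or that knockdown restores normal function, since neither is tested. For the claim above, the design is sound.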